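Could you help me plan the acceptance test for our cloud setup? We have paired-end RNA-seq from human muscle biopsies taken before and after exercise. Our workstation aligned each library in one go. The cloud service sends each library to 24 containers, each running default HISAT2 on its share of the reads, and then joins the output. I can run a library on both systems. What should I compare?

The usual test compares alignment rates, but that misses reads switching from multimapped to unique. Each container learns splice sites from only its own share, and so probably overlooks alternative placements that the workstation finds.

Run one library both ways with the same version and settings. Compute 100 × (cloud − workstation) / workstation for secondary alignments and unique reads. The former may drop about 10% and the latter rise about 2%, though evidence for these sizes is limited. That gain does not demonstrate accuracy. To shrink the difference, use fewer containers with more threads, consistently across biopsies.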